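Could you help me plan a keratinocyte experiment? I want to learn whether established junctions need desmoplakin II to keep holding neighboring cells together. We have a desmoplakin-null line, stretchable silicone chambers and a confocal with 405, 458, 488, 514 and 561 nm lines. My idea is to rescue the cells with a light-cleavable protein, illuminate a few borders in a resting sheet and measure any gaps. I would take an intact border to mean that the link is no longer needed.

Put those stretch chambers at the center of your plan. Illuminated desmoplakin junctions break only when pulled, so a resting sheet could hide an essential link.

For the switch, use AsLOV2-Zdk2, which works in keratinocyte desmoplakin II. The cleavable inserts PhoCl and PhoCl2c carry a warning from fibroblast talin, where they leave cells spread after intense violet light although the pair collapses many within tens of seconds.

Split desmoplakin at an insertion-tolerant site. Follow the N-terminal fragment with mCherry and AsLOV2(V416L), and precede the C-terminal fragment with Zdk2 and YPet. In your null line, both chains together should restore function in darkness, and neither should alone.

Record at 514 and 561 nm, since 488 nm promotes unbinding. Pulse selected borders at 458 nm, beginning near 3.2 mW/cm² with four scan iterations. Treat a light-insensitive AsLOV2 version identically, and lower the dose if it reacts. Look for color separation as evidence of release, though overlap does not exclude it.

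Then stretch the sheet, and judge the linkage by comparing lit and unlit borders under that load.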